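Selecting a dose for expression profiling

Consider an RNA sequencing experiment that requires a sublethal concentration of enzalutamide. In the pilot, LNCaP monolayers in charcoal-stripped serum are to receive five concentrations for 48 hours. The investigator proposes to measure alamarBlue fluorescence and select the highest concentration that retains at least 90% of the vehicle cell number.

The threshold should be applied to DNA. Enzalutamide produces a dose-dependent gain in alamarBlue signal in androgen-deprived LNCaP monolayers, even as DNA and ATP remain constant or edge downward. A dose that costs some cells could therefore pass, or even appear to promote growth.

Lyse the pilot wells, quantify DNA with PicoGreen, and calculate 100 × treated DNA ÷ vehicle DNA. Check the result in sister wells with CellTiter-Glo or direct counts. Sequence at the highest concentration that keeps both DNA and the second measure at or above 90% of vehicle.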